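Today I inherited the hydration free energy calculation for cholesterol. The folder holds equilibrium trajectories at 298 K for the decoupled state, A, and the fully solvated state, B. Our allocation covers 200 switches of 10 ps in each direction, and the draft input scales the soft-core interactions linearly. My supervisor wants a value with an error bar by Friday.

I should switch with enveloping distribution sampling on top of the soft cores, using negative s and a moving offset. Under the draft protocol, water would remain inside the growing sterol until it was forced out irreversibly. The replacement potential is

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], with β = 1/kT.

My trajectories supply each end's mean μ and standard deviation σ of ΔU = U_B−U_A. I must evaluate these with the switching energy definitions and confirm that singular overlaps don't dominate. They give E = (1−λ)μ_A + λμ_B and a starting s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

The minus sign matters most. Leftover water holds ΔU above E, which strengthens the coupling and clears the cavity sooner. Positive s would ease off just when I need a push.

I'll ramp λ linearly both ways, count the offset's motion in the work, and add E(1) to the Bennett A-to-B estimate. Before spending the allocation, I'll check that a short pilot dissipates less than the draft does.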